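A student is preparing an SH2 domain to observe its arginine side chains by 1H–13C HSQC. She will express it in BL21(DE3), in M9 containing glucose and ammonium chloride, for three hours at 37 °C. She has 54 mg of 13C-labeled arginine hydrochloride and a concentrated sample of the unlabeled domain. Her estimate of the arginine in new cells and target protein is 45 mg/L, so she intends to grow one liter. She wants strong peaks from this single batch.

**1. Will one liter give strong labeling?**

Probably not. Dividing the salt's mass by 1.2 gives 45 mg of free arginine. That meets her estimate, but such budgets run about twofold short, even though arginine inhibits its own synthesis. The dose response is sigmoidal, with low incorporation until about 40 mg/L and over 85% at 80–120 mg/L. Her dose lies near the foot of the steep rise.

**2. What should she change?**

She should preserve concentration by sacrificing volume. A 450 mL culture gives 100 mg/L. She adds the arginine at an OD600 near 0.6 and induces half an hour afterward.

**3. How can she tell whether it worked?**

Labs disagree on how well these doses transfer, so she should compare HSQC spectra of both samples. The mean labeled-to-reference height ratio of the natural-abundance methyl peaks gives s. The same ratio for each arginine Cδ–Hδ peak, near 43.5 and 3.1 ppm, gives R. Averaging 0.011 × R/s across residues, omitting reference peaks near the noise, gives the approximate labeled fraction.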